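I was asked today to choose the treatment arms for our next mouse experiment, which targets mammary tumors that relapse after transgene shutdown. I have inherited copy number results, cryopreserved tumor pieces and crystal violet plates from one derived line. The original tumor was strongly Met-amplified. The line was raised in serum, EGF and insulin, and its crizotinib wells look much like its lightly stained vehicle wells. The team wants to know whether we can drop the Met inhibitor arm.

The usual move would be to divide drug signal by vehicle signal and drop the arm if the ratio is near one. That fails if the vehicle wells never grew, and I have no starting counts. This medium has no added hepatocyte growth factor (HGF). Met-amplified cells can still need that ligand, even with serum, EGF and insulin. Stroma can provide it in a mouse, so I could be discarding a drug that would work there.

I should start again from the frozen pieces, since non-amplified cells may have taken over the old line. I will plate the digest without inducer in DMEM plus 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. The main flask gets 250 ng/mL recombinant HGF immediately, and a small one gets none.

Next I need Met qPCR on the tumor, early passages and the old line, normalized to a reference gene and normal tissue. A drop would suggest overgrowth or a lost amplicon. Once vials are banked, I can step HGF down to the least that holds growth and copy number.

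The deciding assay takes three days and includes a non-amplified line. I will run vehicle, HGF, 500 nM crizotinib and the combination, calculate doublings as log2(final count/starting count), and pair each drug well with vehicle at equal HGF. I also want to see phospho-Met go up with ligand and down with drug.

If HGF drives growth and crizotinib cancels it, the arm stays. It also stays if cells grow unaided and respond, which suggests constitutive or autocrine signaling. In that case I would omit HGF, which might dampen the response. Similar, healthy growth in all four conditions would argue for dropping the arm.

I cannot assume dependence. The evidence is slim, other labs' experience is mixed, and my derivation could select for it. The unsupplemented flask is my check.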